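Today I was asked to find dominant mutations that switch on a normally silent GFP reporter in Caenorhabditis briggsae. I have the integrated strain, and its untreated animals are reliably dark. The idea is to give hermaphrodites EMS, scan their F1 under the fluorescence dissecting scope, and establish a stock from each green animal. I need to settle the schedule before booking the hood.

EMS damage becomes a mutation only after a variable number of divisions. If I treat nearly mature parents, that may happen inside the embryo, giving me a green worm whose germline lacks the change. I will therefore synchronize the parents and treat at about L2, leaving germline divisions for fixation. The same delay should keep sibling jackpots small. I am extrapolating from limited C. elegans evidence, so I will time the first molt myself and check what fraction of fertile green F1s have green offspring.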